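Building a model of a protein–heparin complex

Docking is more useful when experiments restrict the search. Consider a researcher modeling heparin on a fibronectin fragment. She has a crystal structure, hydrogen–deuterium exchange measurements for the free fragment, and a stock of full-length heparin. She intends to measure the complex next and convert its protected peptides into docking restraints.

Useful restraints require localized protection, which saturation can erase. Because one long chain recruits multiple proteins, even equimolar heparin may suppress exchange throughout the fragment and spoil coverage. She should therefore titrate, beginning with chains at one-fifth the protein's molar concentration, alongside samples at one-half and zero. Labeling must include a time of at most 30 seconds, as the footprint may be fleeting. Restraints should come from regions reproducibly protected at the lowest effective dose. Reports on this approach are mixed, so anyone using it should verify localization and coverage before docking.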